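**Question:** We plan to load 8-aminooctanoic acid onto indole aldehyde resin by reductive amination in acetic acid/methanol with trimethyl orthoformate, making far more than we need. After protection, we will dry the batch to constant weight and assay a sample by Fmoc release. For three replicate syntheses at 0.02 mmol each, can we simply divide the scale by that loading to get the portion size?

**Best answer:** Trapped solvent is the usual concern when weighing resin, but drying to constant weight deals with that.

More interesting is that your drying agent is itself reactive. Such an additive might consume the partners it should help to join. In this system, for reasons still unsettled, orthoformate gives about a third of the loading reached with 3 Å sieves.

To spoil your calculation, though, that loss would have to go uncounted, as it would if you used the supplier's capacity. You are measuring the very batch you will use, so any shortfall is already in your number, and you have resin to spare. Divide 0.02 mmol by the measured loading in mmol/g, and weigh that many grams for each replicate.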